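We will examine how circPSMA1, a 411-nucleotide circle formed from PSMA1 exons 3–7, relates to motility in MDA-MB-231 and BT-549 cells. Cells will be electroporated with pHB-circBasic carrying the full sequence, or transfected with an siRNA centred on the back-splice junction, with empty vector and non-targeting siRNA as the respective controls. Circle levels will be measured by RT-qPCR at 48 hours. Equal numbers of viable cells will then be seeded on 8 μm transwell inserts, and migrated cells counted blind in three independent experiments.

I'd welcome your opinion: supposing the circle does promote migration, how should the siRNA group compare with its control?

Let's draw the circle, with the end of exon 7 joined back to the start of exon 3. That join is absent from the ordinary linear message, so an siRNA centred on it should direct Argonaute to cut the circle. Once opened, the RNA loses its protection from exonucleases, which makes 48 hours a reasonable time to see depletion even of a normally stable circle.

We should ask whether we might also knock down linear PSMA1. It encodes a proteasome subunit, so a substantial loss could make cells sick and slow for reasons unrelated to the circle. However, the linear message offers only about half of the target sequence at either site, roughly ten bases, which is too little for efficient cleavage. Some seed-mediated repression is possible, but it is usually weak in coding sequence and is unlikely to deplete an abundant, long-lived protein enough to affect movement. We can confirm this on the same cDNA with primers outside exons 3–7. Any linear by-products of the plasmid belong to the overexpression arm and cannot affect the siRNA comparison.

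Next, could delivery stress or altered growth masquerade as altered migration? The non-targeting control undergoes the same transfection, and seeding equal numbers of viable cells removes differences in number that arose over the first 48 hours. These lines take roughly a day or more to double, so a modest growth difference would contribute little during a transwell run lasting several hours or overnight.

If the circle promotes migration, we should therefore see lower circPSMA1 and fewer migrated cells with the junction siRNA than with the non-targeting siRNA, in both MDA-MB-231 and BT-549. We expect a partial reduction, whose size depends on knockdown efficiency and each line's reliance on the circle. Overexpression should tend to move the count the other way relative to empty vector.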